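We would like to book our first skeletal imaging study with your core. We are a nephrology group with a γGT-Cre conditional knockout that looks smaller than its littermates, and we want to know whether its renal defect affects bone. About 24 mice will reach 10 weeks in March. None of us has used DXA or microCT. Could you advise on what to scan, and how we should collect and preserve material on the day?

We'd suggest ex vivo microCT of the femur as your main measurement, with L5 vertebra reported separately and whole-body DXA and spine radiographs on collection day. DXA adds body composition, but its areal BMD reads low in smaller animals, so it cannot answer your question alone.

γGT-Cre can recombine in spine while long bone tests negative. If those cells use your gene, vertebrae may wedge or fuse independently of the kidney. Should the spine be positive or malformed, treat L5, body length and whole-body BMD as potentially confounded, and rely on excision-negative limb bones and blood chemistry.

We would scan at 6 to 10 µm for trabecular bone in the distal femur and L5, and cortical bone at the midshaft, scaling regions to bone length. Use sex-matched Cre-negative littermates as controls. Twelve per genotype is reasonable, but six per sex will reveal only large effects.

For collection:

1. Consider calcein injections (10 to 20 mg/kg intraperitoneally) seven and two days beforehand, with protocol approval. These allow bone formation measurements and cannot be added afterward.
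2. Collect spot urine, and record weight, nose-to-anus length and any tail curls. DXA takes about five minutes per mouse, under anesthesia or just after euthanasia.
3. Take terminal blood at a consistent time of day. Freeze serum and EDTA plasma at −80°C for phosphate, calcium, creatinine, alkaline phosphatase, PTH and FGF23. Avoid EDTA for the routine chemistry.
4. Fix one kidney and snap-freeze the other to confirm deletion. From several mice, also freeze the right tibia and, for spine, L1 to L2 and the tail base separately for excision PCR.
5. Disarticulate the legs gently, since the distal femoral epiphysis detaches easily, and measure femur length.
6. Fix the left femur, tibia and remaining lumbar spine in 10% neutral buffered formalin for 24 to 48 hours, then store in 70% ethanol at 4°C, protected from light. Count levels from the last ribs before cutting, and leave the sacrum attached to identify L5.
7. Freeze the right femur unfixed in saline-soaked gauze at −20°C for possible mechanical testing.

Please do not decalcify anything. Phosphate wasting can cause osteomalacia, which microCT cannot reliably distinguish from low bone mass, so the left tibia should be kept for undecalcified histology.

To book, send us birth dates, sexes and genotypes. We'd plan two collection days with genotypes mixed, and recommend practicing on a spare mouse first. If scheduling is tight, skip DXA, as the preserved bones will keep for months.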